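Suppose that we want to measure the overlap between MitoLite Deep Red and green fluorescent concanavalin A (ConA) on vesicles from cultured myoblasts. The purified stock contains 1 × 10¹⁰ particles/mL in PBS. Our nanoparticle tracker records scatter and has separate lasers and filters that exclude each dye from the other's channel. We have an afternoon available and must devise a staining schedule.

Bleed-through, the familiar hazard of two-colour work, is dealt with by the optics. Yet the labels must still occupy the same particle. Probes that are distinct in both colour and target can interact physically, with one impeding the other's binding or weakening its emission, and no filter can recover the missing light.

Which probe loses must be learned by experiment. Here it is MitoLite, whose signal can nearly vanish when ConA is present from the outset, although the explanation remains tentative. A one-step stain could make overlapping populations appear unrelated.

We therefore schedule MitoLite ahead of ConA. After titrating each separately, we mix 1 µL of MitoLite with 10 µL of stock and incubate in darkness at room temperature, taking one hour as a trial interval. Without washing, we add 1 µL of ConA, continue to two hours altogether, and dilute to 1 mL with PBS.

We also stain aliquots with each dye alone, at matching volumes, concentrations and exposure times. Each channel's share of the scatter count should be similar in single and dual stains. If it falls beyond replicate variation, we lengthen the first step or cut the ConA and compare again.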